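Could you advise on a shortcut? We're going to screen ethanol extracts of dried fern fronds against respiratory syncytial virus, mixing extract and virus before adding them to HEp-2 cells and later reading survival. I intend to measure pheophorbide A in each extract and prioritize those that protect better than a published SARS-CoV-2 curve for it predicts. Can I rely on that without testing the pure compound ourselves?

No. Traces of this pigment can explain an extract's protection against SARS-CoV-2, but even there laboratories get different results, and a borrowed curve can't establish its potency against your virus.

Run pure compound across your extracts' levels under identical lighting, plus one strictly darkened plate. Standardize lighting if darkness weakens protection. If it is inactive with your normal handling, rank by protection alone.

If it is active, make your own curve from three independent runs and read it at dose × pigment mass fraction. Begin with strong protectors that repeatedly beat that prediction at non-toxic, unsaturated doses.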